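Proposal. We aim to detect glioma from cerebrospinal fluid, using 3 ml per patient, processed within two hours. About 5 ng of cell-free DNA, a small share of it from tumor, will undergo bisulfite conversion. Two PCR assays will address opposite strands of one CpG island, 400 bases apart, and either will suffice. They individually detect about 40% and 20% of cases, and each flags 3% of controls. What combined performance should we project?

Review. I note that the targets are both rare and farther apart than a typical piece of the material is long. Tests in that position are effectively given separate samples, even when they share a tube. Their misses probably owe much to chance, so the weaker test can succeed where the stronger fails.

Cell-free fragments will seldom span both of these sites, and converted strands are separate templates in any case. I suspect that quoting the better assay's figures would conceal both extra diagnoses and extra false alarms.

In scarce urine DNA, assays on different regions and strands of an island often detect substantially different patients, and a slightly discounted independence calculation is a sensible forecast. Applied here, independence gives 40 + 20 − 8 = 52%. Crediting 0.7 of the twelve-point increase gives about 48%, while false positives move from 3% to about 5%.

That factor is loosely established even for urine, so offer these numbers as a hypothesis for spinal fluid. Run both assays on pilot fluids from cases and controls, without substituting cell line DNA. Divide the observed gain by the gain predicted under independence, and bootstrap patients for an interval. A ratio near zero would indicate redundancy, while one near 0.7 or above would support keeping both, provided the control rate is acceptable.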